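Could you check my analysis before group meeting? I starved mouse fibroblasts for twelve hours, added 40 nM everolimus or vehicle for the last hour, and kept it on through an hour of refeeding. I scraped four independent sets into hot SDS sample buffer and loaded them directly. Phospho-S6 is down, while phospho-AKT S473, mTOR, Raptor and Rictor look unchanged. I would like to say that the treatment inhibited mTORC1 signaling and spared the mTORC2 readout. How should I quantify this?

A rushed write-up might treat the steady Rictor band as evidence about binding to mTOR, but your proposed statement makes no such claim and is sound.

Brief everolimus can reduce the Rictor and Raptor recovered with immunoprecipitated mTOR even when S473 is preserved. That matters when a measurement depends on complexes surviving gentle extraction. You loaded whole cells dissolved in hot SDS, so each protein reaches the gel whether or not it was bound to mTOR. Your bands measure abundance and phosphorylation, and the ordinary analysis applies.

1. Subtract background, using exposures within the linear range.
2. Divide phospho-S6 by total S6, and phospho-AKT by total AKT.
3. Normalize mTOR, Raptor and Rictor to a total protein stain.
4. Divide each drug value by its matched vehicle value, and plot all four ratios with their mean and confidence interval.

If the numbers support what you see, report that everolimus suppressed mTORC1 signaling with no detectable change in AKT S473 phosphorylation. You need no additional binding experiment for that conclusion.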